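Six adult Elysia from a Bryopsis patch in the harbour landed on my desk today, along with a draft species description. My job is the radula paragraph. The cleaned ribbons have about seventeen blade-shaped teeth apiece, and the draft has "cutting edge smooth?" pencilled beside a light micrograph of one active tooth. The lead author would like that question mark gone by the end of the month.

What would justify deleting it? "Smooth" is a claim about a whole radula, and I have one tooth at a resolution that could miss fine denticles. Adding its unused neighbours is tempting, as is skipping the descending limb as worn. But those old teeth may show denticles that the active one lacks.

That settles the workload. All six ribbons go under the scanning electron microscope, side-on, with an overview numbered both ways from the active tooth. I will follow every exposed, mature edge from base to tip in both limbs, even if the first several look identical. Anything seemingly smooth gets a second angle. My table needs position, damage and state, with concealed, fouled or snapped edges entered as unscorable.

The paragraph will give denticulate teeth over scorable teeth for each animal's two limbs, plus coverage and resolution. A mixture gets described and figured as variation within one radula, and our diagnosis must then draw on tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA.

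I mustn't blame wear automatically. That explanation is untested, and it cannot account for smooth, fully formed unused teeth.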